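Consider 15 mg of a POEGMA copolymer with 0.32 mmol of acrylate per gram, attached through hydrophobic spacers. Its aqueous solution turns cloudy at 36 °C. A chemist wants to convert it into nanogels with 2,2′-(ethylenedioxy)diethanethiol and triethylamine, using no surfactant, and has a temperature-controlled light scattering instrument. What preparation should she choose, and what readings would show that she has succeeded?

The natural first attempt is to heat all the ingredients in water and measure the hot particles. However, chains above their cloud point aggregate whether or not they are bonded, so a small diameter establishes only collapse.

Bonding requires thiol and catalyst to reach the acrylates. During collapse from water, the acrylates withdraw into polymer-rich particles, while the small molecules plausibly remain outside. The resulting aggregates can dissolve on cooling, and dithiol added later would face the same obstacle. It follows that the reagents should be mingled with the polymer as it precipitates. Dripping one shared tetrahydrofuran (THF) solution into hot water provides that opportunity in every drop.

1. Each dithiol can consume two acrylates, so she needs 0.5 × 0.015 g × 0.32 mmol/g = 2.4 µmol. At 182.3 g/mol, this is about 0.44 mg.
2. She dissolves the polymer in 30 mL of THF, adds 0.44 mL of 1 mg/mL dithiol in THF, and then adds catalytic triethylamine. Reaction can now begin, so she uses the mixture promptly.
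3. The chains must collapse on arrival, so she has 90 mL of water already at 70 °C. It is deionized because salt makes larger particles.
4. She adds the mixture drop by drop with strong stirring. Since THF boils at 66 °C, the vessel is vented in a fume hood.
5. She keeps it at 70 °C for two hours, allowing about an hour for solvent loss.
6. Only a network holds together in cold water, so she measures size and intensity hot, at 10 °C and reheated. Reversible swelling indicates nanogels. Near-background scattering means she should recheck the acrylate content and change the dithiol and catalyst loadings.
7. A scattering diameter may describe a cluster of smaller particles, so she obtains cryogenic electron micrographs if possible.

The location of the reagents is inferred, and experience is limited to one copolymer. Her own cooling test must decide whether these starting quantities suffice.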